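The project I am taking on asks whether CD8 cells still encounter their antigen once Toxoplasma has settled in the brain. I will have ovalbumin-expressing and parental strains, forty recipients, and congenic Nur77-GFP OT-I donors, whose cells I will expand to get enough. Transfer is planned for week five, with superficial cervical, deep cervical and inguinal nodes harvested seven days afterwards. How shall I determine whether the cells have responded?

The convenient choice would be the signal already engineered into the cells. But I would be carrying a sensor into circumstances where I have not checked that "on" looks different from "off". Whenever those states overlap, real events get recorded as nothing.

My sensor is GFP, and my circumstances are prior expansion, chronic infection and a week's delay. That combination can give the same fluorescence with either strain. I cannot say which ingredient is responsible, so I cannot assume that resting the cells would cure it. I would risk concluding that they ignore an antigen that is actually making them divide.

So dye dilution will be my deciding measure, since it can be about five times more frequent with antigen. I will infect both groups together and label the cells with CellTrace Violet between expansion and injection. At harvest I will keep the nodes separate, gate on the congenic marker, and count donors as fully diluted when they match unlabelled host CD8 cells. Inguinal samples will be test samples, because they can equal the cervical ones. Across three experiments, I will ask whether each node type shows more dilution with ovalbumin than with the parental strain.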